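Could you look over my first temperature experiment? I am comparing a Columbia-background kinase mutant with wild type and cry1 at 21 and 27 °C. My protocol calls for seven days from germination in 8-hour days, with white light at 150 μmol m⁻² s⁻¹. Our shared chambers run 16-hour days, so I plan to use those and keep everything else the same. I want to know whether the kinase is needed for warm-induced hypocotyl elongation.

Your protocol depends on its long nights. With them, warmth can roughly triple wild-type length at 150, whereas long days leave only a marginal response. Changing the photoperiod means reconsidering brightness and timing too.

First, ask for short-day space. Failing that, shade the shelves to 100, hold every plate at 21 °C for four days, and give half of them 27 °C for the next four. Alternatively, shade to about 10 and apply the two temperatures for four days straight after stratification. Shading to 100 without the cool start will achieve little.

Next, pilot wild type and cry1 at 10, 40 and 100, since these settings have not been widely verified. A weak wild type beside a strongly responding cry1 calls for less light or a cool start. In either of those working regimes, expect cry1 to have the smaller percentage.

Finally, measure at least 30 seedlings per group in three biological replicates. Calculate 100 × (L27 − L21)/L21 from mean lengths, and divide the kinase mutant's value by wild type's. Show the lengths too, because tall controls lower percentages.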